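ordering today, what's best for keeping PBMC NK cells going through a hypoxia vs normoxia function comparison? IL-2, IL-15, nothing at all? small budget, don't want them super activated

Order recombinant human IL-15 and use 1 ng/mL. It supports NK survival with modest activation and expands Tregs less than IL-2. A 10 µg vial is plenty.

Freeze single-use aliquots with 0.1% BSA and replenish every two to three days, identically in both arms, using pre-equilibrated medium for the hypoxic cells. If you can, try 0.5, 1 and 5 ng/mL on one donor and take the lowest dose that preserves NK counts at both oxygen levels, checking CD69 for activation.

For CD107a and IFN-γ against K562, try day 3 first. By day 7, the dividing normoxic controls can lose responsiveness and mask suppression, so use direct killing for late harvests.

IL-2 at 20 to 50 IU/mL is a reasonable substitute if someone has it spare. Going without cytokine is fine overnight, but survival and function fall over several days.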